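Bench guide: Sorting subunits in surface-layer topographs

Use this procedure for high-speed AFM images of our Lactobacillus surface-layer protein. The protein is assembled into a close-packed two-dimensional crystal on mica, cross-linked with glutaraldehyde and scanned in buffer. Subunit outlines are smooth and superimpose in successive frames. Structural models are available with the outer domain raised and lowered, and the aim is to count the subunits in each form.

An AFM frame is collected one line at a time. When molecules move between lines, their distorted edges can mislead template matching, which calls for a classifier trained on jittered simulations. These subunits are locked in a cross-linked lattice with reproducible outlines, so ordinary matching is appropriate.

1. Render both models with your tip shape and pixel size, because the tip broadens features.
2. Align them to each subunit and choose the higher correlation, since one pose describes all its lines.
3. Check separation on noisy simulated images before counting, to confirm the forms are distinguishable.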